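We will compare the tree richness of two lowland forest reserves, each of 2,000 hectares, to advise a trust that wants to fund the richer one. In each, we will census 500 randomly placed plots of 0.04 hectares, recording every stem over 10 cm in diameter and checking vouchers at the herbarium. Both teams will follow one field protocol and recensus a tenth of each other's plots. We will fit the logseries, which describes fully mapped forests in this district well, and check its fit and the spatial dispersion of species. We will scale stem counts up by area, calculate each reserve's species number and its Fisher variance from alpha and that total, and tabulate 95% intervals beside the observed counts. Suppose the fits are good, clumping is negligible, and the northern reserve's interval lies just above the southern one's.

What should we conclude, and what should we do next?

The narrow gap between these intervals is probably weaker evidence than it looks. The fieldwork is not the concern, since random plots, vouchers and crossed recensuses address biased placement and differences between teams. Good fits, negligible clumping and the district's mapped forests also make the logseries a reasonable basis for extrapolation.

The trouble lies in the variance. Fisher's formula describes how the species count varies among samples of a given size from one community, and it belongs with individuals that were actually collected. Your plots cover 20 hectares, or 1% of each reserve. Inserting the scaled-up stem total treats the other 99% as though it had been counted. It omits the error in alpha, which extrapolation magnifies, and it does not properly represent how many rare species happen to live in the unsampled area. A good fit repairs neither problem.

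For illustration, take an alpha of 50 and 10,000 sampled stems. You would observe about 265 species and project about 495. Fisher's variance is then roughly 0.69 times alpha, giving a 95% interval of about 12 species either way, and it barely changes whether you enter ten thousand stems or a million. Yet some 230 of those species were never seen. Allowing for chance variation in that number and for the error in alpha gives, by my rough calculation, about 40 either way. Your figures will differ, but intervals that only just separate could easily come to overlap widely.

Treat the northern reserve as the better guess, but do not yet tell the trust it is demonstrably richer. Recalculate the uncertainty from your existing data by simulating whole logseries reserves across plausible values of alpha and stem total, sampling 1% of each, refitting, and comparing the predicted richness with the simulated truth. Use those errors to put an interval on the north-minus-south difference. If it excludes zero, recommend the north; otherwise, advise that richness does not clearly separate the reserves and that threat or cost can reasonably decide.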